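A score fed by two things can rank groups on the wrong one. I've been reading about mice with compressed spinal cords, where the group that swims and balances better can walk worse. Those animals are more sensitive to pain, and probably shorten their steps protectively, which looks like weakness.

Likewise, psychologists count choices of the poorer of two options as exploration. Once the rewards switch, the poorer option is usually the former favourite, so someone who merely clings to habits appears adventurous.

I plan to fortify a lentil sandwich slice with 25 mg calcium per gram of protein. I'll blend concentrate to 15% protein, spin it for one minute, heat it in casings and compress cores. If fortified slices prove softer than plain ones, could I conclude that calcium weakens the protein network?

Hardness also has two inputs, material and flaws, so a treatment that changes either moves it. My counterpart to pain or habit is air. Calcium can gel the cold suspension just enough to hold bubbles through that spin. Heat merges them into voids, whereas pressure would shrink them. Voids probably soften the slice, and I could wrongly blame the network.

So I couldn't conclude that yet. I'll measure storage modulus, which voids generally disturb less, at 1 rad/s within the linear range, and photograph cut faces of both recipes. A steady modulus with larger voids would suggest defects. I'll argue for a weaker network only if modulus falls too, without visible voids.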